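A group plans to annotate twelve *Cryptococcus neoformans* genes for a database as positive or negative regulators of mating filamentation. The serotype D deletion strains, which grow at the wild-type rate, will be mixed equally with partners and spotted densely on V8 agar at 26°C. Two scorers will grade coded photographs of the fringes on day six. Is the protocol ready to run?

The familiar concern, that sickly strains make poor fringes, is met by their normal growth.

Less obvious is that one final grade stands for the whole history of an induced process. Early differences can be erased, or even inverted, while an experiment continues. After induced deletion of a gene that mouse sperm precursors need, for example, the affected cells die off, and late samples consist largely of normal escapers.

The day-six photograph may be similarly unrepresentative, although cell death need not be involved. A cross deprived of a repressor can filament by about 8 hours yet later carry less fringe than wild type, probably because its response is over sooner. A negative regulator would enter the database as positive.

How often this happens is unknown, and laboratories' results are mixed, so add a check for all twelve genes. Spread matched mixtures on moist V8-coated slides, at a dilution that separates interior cells while still letting wild type filament. Count interior filaments per microcolony at 8–9, 18 and 44 hours. Enter a gene as negative if its deletion starts earlier and yields more, and as positive if it starts later and yields fewer. Where only a thin late fringe is available, leave the direction blank.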